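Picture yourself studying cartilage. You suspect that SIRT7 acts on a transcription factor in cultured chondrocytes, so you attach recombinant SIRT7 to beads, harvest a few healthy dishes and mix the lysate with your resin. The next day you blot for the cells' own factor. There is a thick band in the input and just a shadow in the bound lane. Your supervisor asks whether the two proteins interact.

Before you answer, think about what happened in the incubator. The cells have sirtuins too, and those may have been taking acyl groups off your factor all along. Enzymes often grip their products less tightly than their substrates. You may have offered your beads plenty of product, and neither stronger extraction nor inhibitor in the tube will turn it back.

The step that matters most therefore comes a day before harvest. Put 10 mM nicotinamide on the living cells for 24 hours, and keep sister dishes on vehicle. Tune that starting exposure by watching viability, the amount of factor and its acylation.

Next, lyse both sets for 30 minutes on ice. Use 10 mM Tris-HCl at pH 7.4 with 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Clear at 14,000 × g for 10 minutes, turning to nuclear extraction only if the factor stays in the pellet.

Now offer about 500 µg of each lysate to 30 µg of immobilized SIRT7, and separately to tag-only beads, overnight at 4°C. Add no NAD⁺, because it would let the bait process its substrate. Wash five times in the same buffer and blot. Judge every bound band against its own input, since the treatment may change how much factor there is. You are looking for better recovery from the treated cells.

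Finally, lyse a parallel sample with 10 mM nicotinamide and 1 µM trichostatin A and immunoprecipitate the factor. Those inhibitors preserve the marks, though their value during bead binding is untested. Probe for several acyl groups, because propionylation can climb while acetylation stays nearly invisible.

These checks matter because the method rests on a single enzyme and prey pair. Nicotinamide also blocks sirtuins broadly, so the mark that rises may not be one SIRT7 removes. Only a direct deacylation assay settles that.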